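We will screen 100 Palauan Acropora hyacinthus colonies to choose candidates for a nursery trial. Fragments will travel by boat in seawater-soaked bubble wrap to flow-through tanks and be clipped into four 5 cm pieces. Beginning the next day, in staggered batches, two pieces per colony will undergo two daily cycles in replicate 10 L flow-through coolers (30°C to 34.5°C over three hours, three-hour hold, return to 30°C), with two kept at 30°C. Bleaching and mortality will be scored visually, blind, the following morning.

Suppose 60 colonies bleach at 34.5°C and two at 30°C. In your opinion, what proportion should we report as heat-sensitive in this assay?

If this number turned out to be wrong, I would first look back at collection, the boat ride and clipping, any of which can injure Acropora. But the 30°C pieces share all those steps, and only two colonies bleach there. Handling alone would have to bleach dozens to explain the result, so it is clearly a minor contributor.

What those controls can't see is an injury that only shows under heat. Fresh cuts might lower the bleaching threshold, and later batches will have had longer to heal or acclimate. To change the picture, that would have to push many colonies across the scoring boundary. Damp transport is usually well tolerated, the cut is a small part of a 5 cm branch, and flowing water limits oxygen depletion and waste buildup. Meanwhile, two exposures to 34.5°C are quite sufficient to bleach susceptible colonies. I would expect a few borderline scores to shift at most, and a large recovery effect would appear as a trend across batches.

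I would report about 60% as heat-sensitive in this assay, giving the counts of 60 in 100 heated and 2 in 100 at 30°C. Correcting for background gives 58/98, or 59%, which is immaterial beside a 95% interval of roughly 50 to 69%. I would flag the two colonies whose controls bleached and take those that stayed healthy in both treatments forward as nursery candidates, where their tolerance of prolonged warming can be tested.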